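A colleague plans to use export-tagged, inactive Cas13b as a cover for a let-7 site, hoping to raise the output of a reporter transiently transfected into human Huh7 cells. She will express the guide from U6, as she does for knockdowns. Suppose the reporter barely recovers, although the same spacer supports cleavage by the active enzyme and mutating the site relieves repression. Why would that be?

The guide promoter is the weak point of this plan. U6 guides shield miRNA sites less well than U1 guides, and successful cleavage does not guarantee shielding. The likely reason, known for CasRx but unconfirmed for Cas13b, is that U6 guides mostly remain nuclear. She should keep her protein and spacer and change the cassette. It needs the human U1 promoter, adenosine at +1, the guide replacing the snRNA body (Sm site and stem-loop 4 included), and the native downstream region with its 3′ box. She should judge the site with that construct.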